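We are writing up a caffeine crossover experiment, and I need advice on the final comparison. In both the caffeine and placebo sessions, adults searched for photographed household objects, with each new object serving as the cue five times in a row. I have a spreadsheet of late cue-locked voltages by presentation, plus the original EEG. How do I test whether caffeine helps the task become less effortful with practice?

Establish what those voltages represent first, or your treatment conclusion could be reversed. Object photos can produce a negative slow wave whose decline looks like increasing positivity, and hence increasing effort.

Pool sessions and presentations, then check the mastoid-referenced midline traces and 475–700 ms topography. Given a frontocentral negativity, calculate later-minus-first signed Cz means, measuring the N2 and N400 separately. Compare that difference between sessions within participants. A more positive value under caffeine means greater shrinkage. Its connection with effort remains uncertain, so look for matching behavioural gains.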